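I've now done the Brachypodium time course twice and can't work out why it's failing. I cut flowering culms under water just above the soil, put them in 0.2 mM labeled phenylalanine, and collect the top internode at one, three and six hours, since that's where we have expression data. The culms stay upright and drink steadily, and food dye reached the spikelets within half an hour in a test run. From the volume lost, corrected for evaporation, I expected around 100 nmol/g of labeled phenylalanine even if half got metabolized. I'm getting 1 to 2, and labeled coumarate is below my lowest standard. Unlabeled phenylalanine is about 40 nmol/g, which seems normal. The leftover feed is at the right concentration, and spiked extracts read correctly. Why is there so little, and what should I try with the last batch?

Most likely the phenylalanine is removed before it reaches the top internode. Lignifying tissue just above the cut meets the feed first and can be a strong sink, and extra phenylalanine may itself speed consumption. Volume lost measures entry into the whole culm, so even halving that figure can greatly overestimate the free pool at the top. Food dye shows that the path is open, but cells don't take it up as they do phenylalanine, and a normal unlabeled pool says nothing about delivery.

The gradient in a grass culm needs checking, so these are the possibilities, likeliest first:

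1. The lower stem captures it. Label would fall steeply, perhaps within a few centimeters of the cut, and feeding closer to your target fixes that.

2. Transpiration carries it into leaves and spikelets. Label would be high there, and removing them should help.

3. It arrives but is rapidly consumed. Lignifying tissue can use far more than half its supply, so label would appear in the top internode's walls. Free coumarate is a small pool and a poor readout, so measure wall-bound coumarate and ferulate after overnight hydrolysis in 2 M NaOH. You can test any saved pellets now.

Before committing the last batch, feed two or three culms the old way for three hours and analyze the rinsed basal 2 cm, next 2 cm, middle, top internode, leaves and spikelets separately, extending your standards downward for the weak samples. Alongside them, try the method I'd expect to use. Cut under water just above the top node, remove the sheath and spike, and stand the lowest 2 to 3 cm of the internode in a few millimeters of feed. Keep its soft base intact, since that is the youngest tissue, and compare 0.2 with 1 mM.

Use the lower concentration if it labels well, because it disturbs the pool and lignification less. Then run your time course with at least three replicates, rinsing each piece, trimming off only the submerged end and keeping the pellets. You want enrichment in the tens of percent, against your present 2 to 5%.

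If the pilot is still weak, split the internodes lengthwise and float them in feed with gentle shaking, which bypasses xylem delivery.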